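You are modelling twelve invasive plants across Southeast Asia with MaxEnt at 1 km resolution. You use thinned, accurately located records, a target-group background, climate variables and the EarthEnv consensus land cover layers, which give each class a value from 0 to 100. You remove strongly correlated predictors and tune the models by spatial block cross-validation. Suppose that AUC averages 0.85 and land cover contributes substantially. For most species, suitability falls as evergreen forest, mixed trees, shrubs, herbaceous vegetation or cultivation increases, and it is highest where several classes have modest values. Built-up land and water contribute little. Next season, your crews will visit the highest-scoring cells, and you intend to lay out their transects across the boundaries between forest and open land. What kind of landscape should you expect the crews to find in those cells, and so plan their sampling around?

Accurate, thinned records and a target-group background make it less likely that I have merely mapped where botanists walk. Spatial block validation also gives me some confidence that the AUC reflects more than neighbouring records predicting each other. Since built-up land and water contribute little, towns and shorelines are poor candidates for explaining the pattern. I can provisionally trust the ranking, but the transects depend on what those cells physically contain.

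The class values share a fixed total, so when one approaches 100, the others must fall. Suitability declining with each major class is therefore consistent with a preference for cells that no class dominates. A patchwork of forest and fields would produce such values, and invasive plants often thrive along edges. But does a modest value necessarily mean a modest share of the ground?

EarthEnv combines several satellite classifications into a consensus. Its values reflect both variation within a cell and disagreement among the source maps. If one calls a stand forest, another shrubland and another cropland, continuous vegetation receives several modest values. In Southeast Asia, rubber and oil palm plantations, agroforestry and regrowing fallows are extensive and readily confused in just this way. They are also disturbed habitats that suit many invaders.

My model could thus predict well because disagreement between maps marks disturbed, intermediate vegetation. Cross-validation would reward that association just as it would reward a real edge effect, and removing correlated predictors would not separate them. Crews could arrive at correctly identified cells and find no boundary to cross, or sample a minor edge while missing infestations throughout the regrowth.

I expect many of the best cells to hold secondary scrub, young forest, plantations and mixed tree crops, often without a sharp division between forest and open land. I am only moderately sure of their share, since real mosaics will occur too. I will plan sampling within those vegetation types, checking recent high-resolution imagery of the selected cells first and assigning boundary transects only where a boundary is visible.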